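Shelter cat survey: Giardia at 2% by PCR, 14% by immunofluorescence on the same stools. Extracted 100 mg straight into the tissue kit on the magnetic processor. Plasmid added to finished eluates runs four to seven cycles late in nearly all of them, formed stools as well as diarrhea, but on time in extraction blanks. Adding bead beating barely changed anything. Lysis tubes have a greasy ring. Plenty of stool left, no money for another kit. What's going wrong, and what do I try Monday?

Your eluates contain PCR inhibitors. Plasmid added after extraction can't be affected by lysis, and the on-time blanks clear the kit reagents. A tissue kit isn't built for 100 mg of stool, and the greasy ring suggests fat is part of the carryover.

On Monday, I'd try washing the fat out before lysis with chloroform:methanol, which dissolves lipids while DNA should mostly stay with the solids. In a fume hood, using chloroform-resistant tubes, shake 100 mg of mixed stool with 1 mL of 2:1 chloroform:methanol for 30 seconds and vortex for 10. Spin for 5 minutes at 2,000 rpm, faster if the solids don't separate. Discard both liquid phases as halogenated waste, keeping all solids, including any at the interface. Dry at 40°C for 10 minutes or until solvent-free, then extract as usual.

Recovery from frozen stool is uncertain, and the plasmid can't reveal lost DNA, so take six immunofluorescence-positive stools and compare the wash with your current method and these:

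- Cut the input to 25 mg. After lysis, spin at full speed for 5 to 10 minutes at 4°C and load only the liquid between the grease and pellet.
- Do the same, but mix that liquid with an equal volume of chloroform in a fume hood, spin, and load the upper aqueous phase.
- Wash the stool twice in PBS before lysis, pelleting at about 1,500 g for 10 minutes and discarding fat and supernatant. This works best on unfrozen stool with intact cysts.

Meanwhile, run the existing eluates at 1:5 and 1:10 with 0.4 µg/µL BSA. That may be enough, though dilution can lose weak positives.

Choose the simplest method that brings the plasmid closest to the blank and recovers the most positives. If inhibition clears but positives stay missing, retry bead beating, whose benefit may have been masked, and check that your assay detects assemblage F, common in cats. Sucrose flotation before extraction is the cheap fallback.

Retest all the PCR negatives before reporting a prevalence. Washing may only partly clear inhibition, so keep spiking, and dilute or repurify late extracts before calling them negative.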